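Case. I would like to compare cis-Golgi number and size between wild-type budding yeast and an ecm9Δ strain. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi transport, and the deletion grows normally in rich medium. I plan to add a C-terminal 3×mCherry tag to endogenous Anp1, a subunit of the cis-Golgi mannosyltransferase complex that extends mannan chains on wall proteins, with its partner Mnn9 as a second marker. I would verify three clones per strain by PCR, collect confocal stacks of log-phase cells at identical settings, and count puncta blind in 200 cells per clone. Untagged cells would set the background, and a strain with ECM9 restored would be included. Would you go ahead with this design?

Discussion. What I will actually record is the number and width of red spots above a threshold. For those to describe cis-Golgi cisternae, tagged Anp1 has to assemble, stay in that compartment and leave it undisturbed, equally well in both strains.

Clonal accidents, observer bias and autofluorescence do not worry me much, given three clones, blind counting and untagged cells. An unrelated mutation in the deletion strain should be exposed by restoring ECM9.

But is Anp1 a neutral label here? As I understand these enzymes, they hold their position by continual recycling in vesicles, which depends on SNAREs. Impaired Ykt6 could therefore send Anp1 to the vacuole or disperse it, leaving fewer, dimmer and apparently smaller spots while the cisternae remain unchanged. Mnn9 belongs to the same complex, so its agreement would give me little reassurance.

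The tag could also cause the difference. Three mCherry copies are a bulky addition to the cell's only Anp1, and PCR establishes nothing about function. A wild-type cell might tolerate a partly impaired mannan polymerase, whereas a cell with weakened Golgi transport might not, since both defects bear on wall glycosylation. Normal growth of the deletion in rich medium does not tell me it has any reserve. I could end up imaging a sick double mutant of my own making. Restoring ECM9 would rescue that too, so my best control would seem to confirm the wrong conclusion.

I cannot say that either problem will occur, but both are plausible, and the current design could not distinguish them from a real change in the Golgi.

I would not go ahead with Anp1 and Mnn9 as the basis of the count. I would use an early Golgi marker outside the mannosylation machinery, such as the peripheral protein Grh1 with a single monomeric tag, leaving Anp1 native. Before collecting stacks, I would compare tagged and untagged versions of both strains for growth and calcofluor sensitivity, and proceed only if tagging adds no defect in the deletion.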